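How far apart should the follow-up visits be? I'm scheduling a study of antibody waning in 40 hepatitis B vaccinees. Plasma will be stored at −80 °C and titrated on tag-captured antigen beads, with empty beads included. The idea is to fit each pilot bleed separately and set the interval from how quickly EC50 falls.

That schedule depends on a measure which registers only sideways movement. When a curve sinks without sliding, its midpoint reports no change. If waning lowers a volunteer's plateau, EC50 will understate the decline, and I'll space the visits too widely.

Different plasmas can plateau orders of magnitude apart on these beads, and near-plateau signal can reflect antibody level far better than EC50. The reason is unknown, and whether one person's plateau sinks over time is something I must check.

Before booking anyone, I'll overlay early and late pilot bleeds without normalising. If heights differ, I'll follow the empty-bead-subtracted area over one log-dilution range, or the log antigen-to-empty ratio at 1/100, with a positive pool titrated on every plate. I'll check both against a quantitative assay and space the visits to catch a clear change. Correlation alone won't let me call a halved signal a halved concentration.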